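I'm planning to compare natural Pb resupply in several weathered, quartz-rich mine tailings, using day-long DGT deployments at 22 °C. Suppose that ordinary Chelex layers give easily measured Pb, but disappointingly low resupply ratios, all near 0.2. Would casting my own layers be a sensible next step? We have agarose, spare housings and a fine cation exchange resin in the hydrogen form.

Notice that the replacement would pay for every ion it captures by releasing a reactive one. When a sampler does this beside solids, it can become a small leaching experiment. Its signal grows, but the extra comes from conditions that it has imposed.

Your resin would deliver protons to tailings that may have little buffering and plenty of acid-soluble Pb. You could get larger, better separated ratios, and mistake differences in acid leaching for differences in natural resupply.

The known example is TK100, a proton-releasing layer that gives about three to ten times the Chelex Pb result in soils, most in weakly buffered ones, probably by mobilising sorbed metal. It is useful for Sr and isotope ratios, but Chelex is the one for judging resupply. So next, check your soil solution measurements and elution recovery, and if they hold, accept 0.2 as limited resupply. Whether your resin behaves like TK100 needs testing. If you try it, pair it with Chelex and compare pH at its face with the bulk pH. Should it read clearly higher, keep the Chelex answer.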